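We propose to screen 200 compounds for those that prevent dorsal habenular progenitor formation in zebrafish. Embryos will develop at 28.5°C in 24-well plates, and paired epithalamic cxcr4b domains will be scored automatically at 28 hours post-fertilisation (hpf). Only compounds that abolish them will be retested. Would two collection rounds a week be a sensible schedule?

Review: Compounds will be discarded on the evidence of one marker. If other cells share it, their survival will mask the target's disappearance. Accepted labels can be too narrow: the fly "surface glial" driver moody-GAL4 also targets deep glia in early larvae.

Here the paired domains are chiefly pineal projection neurons, which can persist without habenular progenitors. Habenular signal at 28 hpf amounts to a few left-sided cells at best. The most selective compounds would therefore be thrown away.

Rebuild the timetable around fixation at about 36 hpf before deciding throughput. Budget confocal time to score habenulae separately from the pineal, require essentially all vehicle controls to be positive, and add a 48 hpf collection to confirm hits with brn3a.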